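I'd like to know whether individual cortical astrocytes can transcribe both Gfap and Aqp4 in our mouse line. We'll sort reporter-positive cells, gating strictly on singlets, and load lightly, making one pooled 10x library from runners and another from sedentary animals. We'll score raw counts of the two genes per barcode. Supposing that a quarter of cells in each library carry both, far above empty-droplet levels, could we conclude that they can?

Doublets are the standard objection, but singlet gating and light loading leave far too few to explain a quarter of your cells.

Having one library per condition does bring another problem to mind, because anything peculiar to a preparation can pose as a property of that group. In mouse data, Cmss1 and Cdk8 can rise across unrelated cell types in one library, which is how they are recognised, and why they are excluded with Gm42418 and Malat1 before subclustering.

To mislead you, though, such genes must feed into a clustering or a comparison between libraries. Your cells are identified by sorting, and your answer comes from raw counts of two other genes within each barcode. Cmss1 and Cdk8 could well be elevated without changing it. Score the cells as planned, and take that result as evidence that individual astrocytes express both transcripts.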